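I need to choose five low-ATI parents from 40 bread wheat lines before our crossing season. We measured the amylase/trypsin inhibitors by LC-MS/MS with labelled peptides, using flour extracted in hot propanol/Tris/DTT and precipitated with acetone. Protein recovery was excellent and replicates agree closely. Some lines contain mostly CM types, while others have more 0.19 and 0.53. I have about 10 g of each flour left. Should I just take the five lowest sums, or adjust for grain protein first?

Confirm the sums before selecting on them. Your preparation tends to miss part of the 0.19, 0.53 and WASI (the amylase/subtilisin inhibitor), while recovering CM types about as well as a mild salt extraction. A line rich in the dimeric inhibitors could therefore look like a good parent when it is not. Close replicates cannot reveal this bias, and neither can protein recovery, since ATIs contribute so little of the protein. No general correction factor exists.

1. Start with several lines spanning your range of compositions. Prepare them in replicate by your existing route and by the one below. Findings vary between laboratories, so this check matters.
2. Shake 50 mg of flour in 0.5 mL of 50 mM ammonium bicarbonate (pH 7.8) for 30 minutes at room temperature. Spin, repeat on the pellet, and dry the pooled supernatants under vacuum.
3. Take up the material in 1:1 Tris buffer (pH 8.5) and 1-propanol. Spike with labelled peptides, reduce, alkylate, dry and digest with trypsin overnight.
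4. Measure the digests and verify peptide assignments manually. With absolute calibration, 0.19 equals moles of shared 0.19/0.53 peptide minus moles of 0.53-specific peptide. A durum control should show little or no 0.19.
5. Convert each ATI using mg/g = whole-extract nmol × kDa ÷ mg flour.
6. Compare the routes protein by protein. Should bicarbonate give more, as I expect, remeasure all 40 lines with it. Testing the acetone supernatant and re-extracted residue can help locate the loss.
7. Rank the lines using values from one extraction only, both per gram of flour and per total protein.

Favour parents that are low on both scales, so that you are not merely selecting for low protein. Describe them as low in extractable ATI, since complete recovery is unproven for either route.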